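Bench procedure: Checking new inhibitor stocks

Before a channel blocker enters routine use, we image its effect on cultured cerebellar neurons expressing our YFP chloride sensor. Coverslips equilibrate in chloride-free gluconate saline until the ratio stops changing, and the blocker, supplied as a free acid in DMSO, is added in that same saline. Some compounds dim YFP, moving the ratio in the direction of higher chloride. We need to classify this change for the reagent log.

The usual approach is to treat such dimming as a pH or optical artifact. Its flaw appears in ordinary saline, where a blocker can depolarize neurons and drive real chloride entry through the channels it leaves open. Here, however, the cells have equilibrated without chloride and the drug solution supplies none. No voltage change can draw chloride from this bath, so proceed with the ordinary artifact checks.

1. Run matched DMSO with the same illumination and timing. This shows how much of the change comes from solvent, bleaching or switching the perfusion line.

2. Image the compound over a cell-free area and over neurons lacking the sensor. Use the working concentration and usual filters, because a fluorescent compound can add unequal background to the two channels.

3. Inspect each raw channel, and check the compound's absorbance at the imaging wavelengths. A colored drug can remove excitation or emission light and distort the ratio without affecting the cell.

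4. Load sister cultures with a pH indicator and repeat the application in the same saline. Protons quench YFP, so acidification with a matching time course supports a pH explanation. Make sure the compound does not interfere optically with this indicator as well.

5. Compare the measured pH change with the sensor's pH calibration in chloride-free solution. This establishes whether acidification is large enough to account for the dimming.

6. Wash out the compound and follow the ratio until it settles. Later users need to know whether the interference reverses and how long that takes.

7. Log the effect as pH-related, optical, mixed or unresolved. Include the lot, concentration, bath composition and size of the shift, so that others can reproduce the check.

Membrane potential recordings are unnecessary for this classification. The entry applies to the bath tested, and a rise later seen in normal saline needs its own assessment.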